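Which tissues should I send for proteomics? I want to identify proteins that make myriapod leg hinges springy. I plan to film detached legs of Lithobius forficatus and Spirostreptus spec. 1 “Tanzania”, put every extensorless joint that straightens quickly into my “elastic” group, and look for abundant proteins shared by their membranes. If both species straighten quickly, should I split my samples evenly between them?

Best answer: That would put the wrong membranes in your elastic group. Both species' whole legs recoil, but the millipede's joints don't extend once isolated, so requiring shared proteins could discard your best candidates. Intact legs can't distinguish a spring from fluid held inside.

Assign groups using single joints instead. Cut across the middle of each adjacent segment, leave both openings clear, then bend and release. Quick recovery now demonstrates elasticity. Use the centipede joint types that pass for your elastic samples, and analyze the millipede membranes separately.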